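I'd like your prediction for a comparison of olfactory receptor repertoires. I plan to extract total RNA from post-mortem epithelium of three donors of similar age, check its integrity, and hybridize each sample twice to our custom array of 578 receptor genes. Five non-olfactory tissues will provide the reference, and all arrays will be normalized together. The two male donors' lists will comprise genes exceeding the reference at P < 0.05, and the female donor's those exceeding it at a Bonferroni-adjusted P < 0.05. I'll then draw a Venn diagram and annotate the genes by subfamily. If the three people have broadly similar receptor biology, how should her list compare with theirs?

A gene's place on a list depends on its signal and on the bar it must clear. The men's genes need P < 0.05, whereas the woman's need P < 0.05/578, or about 0.000087. With roughly ten degrees of freedom, that raises the required one-tailed t statistic from about 1.8 to nearly 6. For this to be harmless, almost every expressed receptor would have to stand far above the reference. Each receptor is expressed in only a small fraction of sensory neurons, however, and there are only two arrays per donor, so many genes should fall between the two bars. Even identical RNA would give substantially different lists.

Handling could also shift the counts. Dissection includes variable amounts of respiratory epithelium, diluting receptor RNA, while post-mortem delay and extraction can shorten transcripts and reduce labelling yield. The integrity check guards against serious degradation, though not against dilution. Labelling, hybridization and washing also affect weak signals, but are common to all samples. None of these steps predictably favours one sex, and her specimen would have to be much richer in neurons to offset a roughly threefold higher statistical bar.

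Joint normalization could compress real enrichment if it forces these receptor-dominated arrays into the same distribution. That would affect all three donors and push still more genes below her cutoff, so scaling on control probes is preferable.

Her list should therefore be markedly shorter and largely nested within the men's, consisting of the strongest, most consistent signals. The Venn diagram will show many genes shared only by the men and few unique to her, and weakly expressed subfamilies may appear to be missing. This would be a product of the unequal thresholds, with no implication of a sex difference or a smaller repertoire. All three lists should be rebuilt using one criterion, such as the same false discovery rate, and the enrichment values compared directly. Broad overlap is then expected, with some disagreement near the cutoff.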